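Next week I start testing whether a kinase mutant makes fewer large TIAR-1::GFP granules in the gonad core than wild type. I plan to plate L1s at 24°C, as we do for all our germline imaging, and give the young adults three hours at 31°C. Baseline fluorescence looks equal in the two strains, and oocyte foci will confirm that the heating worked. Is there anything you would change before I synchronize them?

Yes, grow both strains at 20°C from hatching. After rearing at 24°C, fewer than a tenth of even your wild-type animals are likely to make large core granules, leaving almost nothing for the mutation to reduce. Oocyte foci would appear anyway and falsely reassure you. Use heated wild-type cores as your positive control, and expect most to respond. If cooler growth silences the GFP, stain for CGH-1. This temperature effect has not been widely replicated, but an extra wild-type plate reared at 24°C will let you check it.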